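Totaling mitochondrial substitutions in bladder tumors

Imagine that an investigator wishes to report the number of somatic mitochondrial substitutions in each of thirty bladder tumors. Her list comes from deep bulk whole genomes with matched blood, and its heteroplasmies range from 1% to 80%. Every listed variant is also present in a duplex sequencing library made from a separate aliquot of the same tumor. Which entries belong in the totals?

Count all of them. Calls at 1–5% are ordinarily left out when they rest on bulk tumor sequencing alone, where that range can carry extra T>G substitutions that may be spurious, despite great depth and strict filters. Here, each variant also appears in an independent, error-corrected library, which is the validation that low-level calls need. Imposing the usual 5% cutoff would only remove confirmed mutations. The investigator should sum the entries for each tumor and report them as validated substitutions at 1% heteroplasmy or higher.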